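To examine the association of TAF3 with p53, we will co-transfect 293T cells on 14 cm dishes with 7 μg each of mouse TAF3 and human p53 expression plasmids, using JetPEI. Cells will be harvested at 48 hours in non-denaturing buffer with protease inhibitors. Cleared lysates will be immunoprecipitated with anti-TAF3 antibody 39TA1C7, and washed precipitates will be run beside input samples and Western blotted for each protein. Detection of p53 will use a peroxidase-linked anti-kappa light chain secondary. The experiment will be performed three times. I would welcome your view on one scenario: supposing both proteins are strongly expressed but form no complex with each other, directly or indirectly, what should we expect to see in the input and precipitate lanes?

Your p53 blot reports wherever the peroxidase-linked secondary ends up, so it can respond to the precipitating antibody as well as to the p53 primary. The obvious worry is immunoglobulin heavy chain, which runs at about 50 kDa, almost on top of p53. Your anti-kappa secondary deals with that, because it recognises light chain at about 25 kDa. Provided the samples are fully reduced, there should be no appreciable antibody signal at the p53 position. Incomplete reduction would mainly add bands at around 75 kDa and above.

The other possibility is that real p53 comes down without TAF3, through cross-reaction or sticking to the beads. There will be plenty available, since 293T cells already accumulate p53 stabilised by large T antigen, and you are adding more. However, there is no particular reason for a TAF3 monoclonal to recognise p53, and clearing and washing should remove most aggregated and loosely bound protein. A trace could survive and appear on a long exposure, but a strong band would require substantial retention, which is not the likeliest outcome. An isotype control and an anti-TAF3 precipitation from cells transfected with p53 alone would define that background, which matters if you later need to interpret a weak positive.

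With no complex, you should therefore see strong TAF3 and p53 bands in the input. The precipitate should show clear TAF3, running well above 100 kDa, and no p53 band at 53 kDa, or at most a faint background trace. Expect a light-chain band near 25 kDa in the precipitate if the secondary recognises the precipitating antibody. Heavy chain may also appear on the TAF3 blot if you use a conventional secondary there, but it will be well clear of TAF3.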